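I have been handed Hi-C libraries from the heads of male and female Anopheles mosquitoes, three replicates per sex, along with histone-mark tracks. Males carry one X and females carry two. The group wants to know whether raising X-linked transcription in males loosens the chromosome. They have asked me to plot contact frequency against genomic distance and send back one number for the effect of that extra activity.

These reads arise when nearby DNA is crosslinked and ligated, and mosquito homologs pair somatically, so the female X is captured alongside a partner. Merely subtracting that partner's contacts would steepen the curve. But a lone fibre refolds, probably because it is more flexible, and simulations predict shallower decay with unchanged chromatin states. I could mistake that for activity.

I will downsample to equal cis coverage, balance each chromosome without the first two diagonals, and fit log P = a + b log s, where P is median contact frequency at separation s, over the linear range.

That only settles depth, so I also need a pairing control. I will simulate two state-labelled X polymers tethered together, then start them apart without tethers and rerun the dynamics, changing nothing else. Their slope difference estimates what unpairing contributes.

The prediction rests on one fruit fly model, so I should check mosquito pairing by FISH and split my curves by state. If inactive chromatin flattens too, I cannot credit the whole shift to transcription.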